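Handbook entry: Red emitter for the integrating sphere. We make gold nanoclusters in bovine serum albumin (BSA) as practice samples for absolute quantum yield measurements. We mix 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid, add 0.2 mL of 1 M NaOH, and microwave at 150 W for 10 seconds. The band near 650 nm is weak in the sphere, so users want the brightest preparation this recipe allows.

1. Stock ≥98% BSA that has not been defatted. Purity matters most, possibly because other proteins compete for gold. The fatty-acid-free grade sounds cleaner still, but bound fatty acids modestly brighten the clusters.

2. For maximum yield, use ≥98% defatted BSA and supply six palmitic acid molecules per protein. Expect about a quarter more yield than defatted BSA gives alone. The mass needed is 6 × BSA mass × 256/66,400, or 62 µL of a 15 mg/mL ethanol stock per batch.

3. Add the stock before synthesis or immediately afterward, since both work. Larger doses and additions to non-defatted BSA have no established benefit.

4. Check each new lot, because the evidence covers only one supplier and recipe. Split a fresh, unsupplemented batch and add 0, 1, 2 and 6 equivalents, equalizing ethanol to exclude a solvent effect.

5. Measure dilute samples of equal age, because refrigerated, undialyzed clusters peak around day four. Excite at 280 nm and integrate only the red band, so that protein fluorescence is not counted.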